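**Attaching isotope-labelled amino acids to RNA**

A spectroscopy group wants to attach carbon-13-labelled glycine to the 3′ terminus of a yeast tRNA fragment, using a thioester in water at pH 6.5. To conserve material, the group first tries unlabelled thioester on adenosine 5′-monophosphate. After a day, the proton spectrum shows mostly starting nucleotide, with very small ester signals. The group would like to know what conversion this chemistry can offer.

Weak signals like these arise when the acceptor's own phosphate holds back the reaction. Mono-, di- and triphosphates at the 5′ position all strongly depress acylation of the 2′,3′-diol. The probable cause, inferred from reactivity trends, is that their extra negative charge raises its pKa. The terminal residue of RNA bears only a singly charged phosphodiester, and such diesters are about as reactive as unphosphorylated nucleosides. The trial therefore probably understates what RNA can do.

Repeat it with adenosine itself. No protecting group is required, because very little ester forms at the 5′-hydroxyl. Incubate about 20 mM adenosine with 200 mM thioester, its amine free, in 0.5–1 M MES at pH 6.5 and room temperature. Should dissolution be difficult, use 2 mM adenosine. After a day or more, calculate from the H1′ integrals:

Yield = (2′-ester + 3′-ester + bis-ester) / all adenosine species.

Experience differs among laboratories, so verify the phosphate effect with a parallel nucleotide sample. Then test the fragment, annealed to its complement, before spending labelled glycine.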